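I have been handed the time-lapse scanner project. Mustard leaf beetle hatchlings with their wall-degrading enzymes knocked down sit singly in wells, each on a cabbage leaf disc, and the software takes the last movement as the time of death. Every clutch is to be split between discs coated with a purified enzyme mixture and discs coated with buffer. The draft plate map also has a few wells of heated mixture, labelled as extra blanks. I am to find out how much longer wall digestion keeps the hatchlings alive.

Those heated wells bother me. Heating destroys activity but leaves the protein, lying exposed on a leaf whose own protein these hatchlings can barely reach. The dose looks trivial beside total leaf protein, yet it could be a real part of what they absorb. I should expect those wells to land between buffer and active enzyme. Pooling them with the blanks would hide this, and comparing against buffer would inflate the benefit of digestion, however precisely the scanner times each death.

So I need four full groups: buffer, active mixture, heated mixture and albumin, with protein mass matched and the same wetting agent throughout. I will add the wall sugars released by the enzymes as a fifth, in case those are nourishing. Each clutch and plate gets all five, in random positions.

How many wells? If I guess final survival at 20% for buffer and 80% for active mixture, the protein controls go provisionally at 50%. For two survival proportions, n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² gives 80% power at a two-sided 5% level. That means 36 per group, but about 135 if the controls sit at 35% or 65%. The evidence for partial rescue is thin and may not carry over to my larvae, so I will pilot first. With one larva per well, the housing multiplier, 1 + (m−1)ρ for m cage mates with correlation ρ, is just one.

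Before loading, I must assay the heated mixture for leftover activity and confirm that the active one works in the wetting agent and in fed guts.

Then I will fit a Cox model allowing for clutch and plate. Active against heated gives me catalysis, and albumin against buffer gives me the value of protein. Should heated beat albumin, I will look for surviving activity or contaminants. If protein helps and the sugars do not, release of cell contents becomes the likely explanation, although I will not have measured uptake.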